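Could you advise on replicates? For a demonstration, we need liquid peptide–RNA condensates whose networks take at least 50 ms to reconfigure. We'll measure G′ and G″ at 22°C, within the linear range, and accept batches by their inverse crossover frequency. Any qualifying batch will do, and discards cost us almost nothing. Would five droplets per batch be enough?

Overdriving the droplets isn't a concern, since you'll stay in the linear range.

You are letting one point stand for an entire response, and when such a shortcut omits a process, the estimate inherits the error. In condensates, a fast mode with more than roughly a quarter of the slow mode's viscosity pulls the crossover time towards itself, sometimes over tenfold below the network time. Anyone reporting or ranking network times should therefore fit two Maxwell components and take the slower.

To hurt you, though, the error would have to admit a bad batch. Under that model, the crossover time is a lower bound on the network time, so a batch that clears 50 ms really qualifies. At worst, you discard a good one.

Go ahead with the crossover. Five droplets is a sensible start: invert each crossing frequency, in rad/s, and accept a batch when the confidence interval for its mean lies above 50 ms.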